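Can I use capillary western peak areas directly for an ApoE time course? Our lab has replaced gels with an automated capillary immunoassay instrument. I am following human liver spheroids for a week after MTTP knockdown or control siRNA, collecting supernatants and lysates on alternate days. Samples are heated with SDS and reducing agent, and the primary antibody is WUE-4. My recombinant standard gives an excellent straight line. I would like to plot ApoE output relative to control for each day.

You need one more preparation step first, because changing the instrument does not change the antibody. WUE-4 undercounts ApoE that carries sialic acid, even when the protein is unfolded. Released ApoE can carry much more than the cellular pool, and inhibiting MTP can raise it further, so your knockdown might do likewise. Your straight line shows only that the response is proportional for the standard's own form of ApoE.

Here is how I would run it.

1. Keep the samples free of SDS at first, to protect the enzyme. A lysis buffer with 1% Triton X-100 and protease inhibitors is suitable. Weak supernatants can go through a 10 kDa concentrator if you measure the losses.
2. Set up twin tubes for each supernatant and lysate, from both siRNAs on every day.
3. Put a broad-specificity neuraminidase in one twin and the same volume of buffer in the other. Try an hour at 37°C.
4. Now denature as usual and put the twins in the same run. Reserve a capillary for neuraminidase without sample, to expose any false peak.
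5. Look for the ApoE signal to shift toward a lower apparent mass. Digestion is finished when more enzyme or a longer incubation adds no area. Dilute anything that has outgrown your linear range.
6. Integrate the whole ApoE region, shoulders included. Divide the enzyme twin's area by the buffer twin's area to get its gain.
7. Plot digested knockdown area over digested control area for each day. To get the released fraction, convert digested areas to whole-culture totals and take supernatant / (supernatant + lysate).

If the knockdown's gain is twice the control's, untreated samples would understate relative output by half. If the gains match, the bias cancels. Do not carry one day's gain over to another, because sialylation may drift.

The evidence is modest and comes from conventional blots, so your twins are also the test of how much this matters in capillaries. Back up any major difference with an antibody-free measurement, such as mass spectrometry of peptides that carry no glycans, and call the result net accumulation, since spheroids can take up and degrade ApoE.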